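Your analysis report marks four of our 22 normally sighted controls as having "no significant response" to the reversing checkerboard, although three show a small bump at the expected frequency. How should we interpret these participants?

Treat them as "response not detected in this recording", which is no evidence of abnormal vision. The three bumps may well be real responses too weak to pass the test, although noise alone also makes bumps. Four of 22 is more than I'd expect for large, high-contrast checks, so I would check the following, starting by comparing each person's peak and neighbouring-bin noise with those of the other 18.

1. High noise or few usable trials is the likeliest explanation. An ordinary peak on a raised floor points to alpha, muscle activity or too little averaging. Fix bad channels, check how many epochs survived, and record more if needed. Four times the data roughly halves the noise. If the reference is the whole-head average and the response peaks compactly at Oz, also try Oz minus the mean of Oz, O1, O2, POz and Iz. This shrinks the peak but can cancel proportionally more of the noise those electrodes share. It may not help with your checkerboard, so compare z-scores under both references.

2. A small peak on a normal floor may reflect cortical folding, which can move or partly cancel the response at Oz. Inspect the scalp maps and try an occipital cluster, keeping the whole-head reference for this, since the five channels above sum to zero when referenced to their own mean.

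3. Poor fixation, drowsiness or blur can weaken the response. Check session notes, whether glasses were worn, and whether the signal faded across blocks, especially for the person without a bump.

4. The analysis may be losing sensitivity. Confirm that it tests the reversal rate, which is twice the full pattern cycle rate, and that epochs contain whole cycles. Including harmonics can help.

The quickest check on the bumps is to split each person's trials into halves. Similar amplitude and phase in both supports a real response, and the circular T-squared test assesses that consistency formally across trials. Apply any revised method to all 22 and label it as post hoc.

Keep all four in group amplitude analyses unless they fail independent quality criteria, because dropping them inflates the control mean. Use their measured amplitudes rather than zeros, but don't interpret their phase or latency. You could write, "Responses met the detection criterion in 18 of 22 controls." If patients take the same test, an undetected response alone cannot count as abnormal.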